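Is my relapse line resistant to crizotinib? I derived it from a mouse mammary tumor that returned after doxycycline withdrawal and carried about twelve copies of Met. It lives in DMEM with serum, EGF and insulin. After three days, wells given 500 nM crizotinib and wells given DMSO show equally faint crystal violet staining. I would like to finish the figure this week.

Calling this resistance could mislabel sensitive cells. Met-amplified cells can still need hepatocyte growth factor (HGF) despite serum, EGF and insulin, and stalled controls leave little growth to inhibit.

Repeat with vehicle and drug, each with and without 250 ng/mL HGF. Compare three-day doublings, log2(final count/starting count), at matching HGF levels, judging resistance only where controls grew. Growth that HGF restores and crizotinib removes indicates sensitivity. Supply HGF from first plating in future derivations.

Evidence is thin and labs disagree, so let your HGF-free wells show whether this line needs it.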